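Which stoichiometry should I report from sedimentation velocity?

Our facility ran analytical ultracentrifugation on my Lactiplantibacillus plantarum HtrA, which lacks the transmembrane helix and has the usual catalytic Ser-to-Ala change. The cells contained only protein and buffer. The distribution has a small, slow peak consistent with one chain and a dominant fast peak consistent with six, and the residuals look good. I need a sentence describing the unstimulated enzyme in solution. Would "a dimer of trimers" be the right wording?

Separate peaks like these arise when species exchange slowly, or not at all, during the run. Their areas can therefore reflect how the sample was made, including your active-site change. That substitution can yield mostly hexamer from an HtrA whose wild type is monomeric. The centrifuge may be weighing your mutant perfectly while telling you little about the natural enzyme.

Before writing the sentence, revert the alanine in the same construct and purify under native conditions. Gram-positive ectodomains need not destroy themselves. Test an aliquot against β-casein, with both at 10 µM and 37°C. Then spin wild type and mutant in the same substrate-free buffer over a matched concentration series. Run gels before and afterwards to show that the active protein stayed whole.

Report what the wild type does, even if it sediments as single chains. Trimers are not a given in this group. If only the variant has the fast peak, call that peak mutant-associated.

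Don't settle for unfolding and washing your present sample, as that addresses captured peptides but cannot exclude a direct effect of the alanine. The precedent is narrow, so your two proteins may agree. Without intact wild type, label the assignment provisional.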